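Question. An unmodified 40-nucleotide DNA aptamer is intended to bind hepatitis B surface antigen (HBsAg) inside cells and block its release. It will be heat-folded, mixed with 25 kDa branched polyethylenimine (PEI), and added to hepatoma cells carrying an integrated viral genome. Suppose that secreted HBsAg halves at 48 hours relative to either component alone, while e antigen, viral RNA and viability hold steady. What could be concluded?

Model answer. Each control dismantles the agent, and neither disables only its ability to recognise a target. Such designs overstate specificity, because a substance can act through its bulk or general chemistry. In flow cytometry, for example, mast cells bind antibodies whatever those antibodies recognise, and a tube with the antibodies left out makes that staining look real.

Here the substance is the PEI-DNA complex, and its general effects would be mistaken for aptamer binding. The unchanged markers seem to support a selective block, so a useless aptamer could be declared a success.

In fact, non-targeting DNA of 30-40 nucleotides in branched PEI lowers secreted HBsAg by some 50-60% in such cells and leaves those same markers unchanged. The separate components are inactive, and the mechanism is unproven. One could conclude only that the complex reduces secreted HBsAg.

To test recognition, titrate a non-binding, unmodified, single-stranded 40-mer beside the aptamer, with equal doses and PEI-to-DNA mass ratios. Credit the aptamer only with suppression beyond that baseline, and confirm it using a carrier whose non-binding control stays near untreated values.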